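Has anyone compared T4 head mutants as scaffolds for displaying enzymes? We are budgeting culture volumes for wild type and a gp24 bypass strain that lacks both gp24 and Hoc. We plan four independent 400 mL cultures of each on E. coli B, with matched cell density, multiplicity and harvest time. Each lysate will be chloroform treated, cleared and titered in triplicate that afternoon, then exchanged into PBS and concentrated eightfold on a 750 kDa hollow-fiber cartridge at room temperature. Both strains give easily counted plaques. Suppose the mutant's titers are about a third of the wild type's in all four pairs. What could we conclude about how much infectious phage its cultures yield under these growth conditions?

The comparison has four independent pairs, matched for host, density, multiplicity and harvest time, and the mutant is about threefold lower in each. Triplicate plating sharpens each estimate, although the sample size remains four. Ordinary counting and dilution errors are unlikely to produce a gap that large so consistently.

Reading titer as yield assumes that particles survive handling and then form plaques, which is a safe assumption for ordinary T4. This mutant has gp23 substituting at its vertices and lacks Hoc, so its heads might respond differently to stress. Buffer exchange, pumping and membrane contact could then cause selective losses. However, the titers are taken before any of those steps, so the cartridge cannot explain this difference.

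That leaves chloroform, clearing and a few hours of waiting. T4 has no lipid envelope, and changing its head proteins gives no particular reason to expect chloroform sensitivity. Losing Hoc might alter aggregation, but nothing here suggests that two thirds of the particles would clump or pellet in fresh broth lysate. There is also no large osmotic shift or prolonged storage. Chloroform should help release phage from unlysed cells in both cultures, reducing any effect of different lysis timing.

Easily counted plaques make overlooked tiny plaques unlikely. The mutant might produce many particles that cannot initiate infection, but those do not belong in an infectious yield anyway. For the same reason, these counts cannot distinguish smaller bursts from defective assembly or slower spread, and they do not count the capsids available for enzyme display. Nor can they assign the deficit to either missing protein.

I would conclude that the mutant cultures yield about one third as much infectious phage as wild type under these conditions and at this harvest time. I would budget roughly three times the volume, about 1.2 liters for each 400 mL of wild type, for equal plaque-forming units in cleared lysate. Because recovery through the cartridge is a separate quantity, I would titer the first concentrates before fixing the final budget. I am confident in the yield difference, with the factor of three being approximate.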